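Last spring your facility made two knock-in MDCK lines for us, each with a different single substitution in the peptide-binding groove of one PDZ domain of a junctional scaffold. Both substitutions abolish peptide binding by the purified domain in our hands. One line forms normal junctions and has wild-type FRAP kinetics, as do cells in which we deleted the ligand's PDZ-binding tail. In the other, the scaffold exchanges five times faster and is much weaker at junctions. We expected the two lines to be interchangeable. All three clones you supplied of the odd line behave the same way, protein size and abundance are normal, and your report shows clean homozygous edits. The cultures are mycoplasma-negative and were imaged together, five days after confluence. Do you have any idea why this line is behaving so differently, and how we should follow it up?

Most likely the odd substitution damages more than peptide binding and weakens another contact that holds the scaffold at junctions. Exchange largely reflects binding to slow partners, so losing one speeds recovery even when the protein looks normal. Your normal mutant and the tail deletion agree that the peptide interaction is dispensable for junctional retention, while three matching clones make a clonal accident unlikely.

The substitution could directly disrupt binding to another junctional protein, dimerisation, lipid binding or a second groove ligand that the other mutant still accepts. Map both residues onto the structure, then compare partners of the full-length scaffold in wild type and both mutants by co-IP or proximity labelling. Normalise to recovered scaffold and look for something lost only in the odd line. Confirm hits by direct binding, since a partner could drop out simply because less scaffold is at junctions.

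It could also destabilise the PDZ fold or its packing against a neighbouring domain. That can leave abundance normal, and an unfolded domain would also fail your binding assay. Compare wild type and both purified mutants by thermal shift or circular dichroism, plus size exclusion, ideally including the adjacent domains. Meanwhile, grow all three lines at 30°C for a day or two. Rescue would support a folding defect, although no rescue wouldn't exclude one.

Less likely, the edit alters splicing, which all three clones would share. RT-PCR and sequencing across the neighbouring exons would catch a small in-frame change invisible on a blot. If everything comes back clean, revert the residue to confirm that it causes the phenotype.

For now, use the normally behaving line as your binding-deficient mutant for this ligand, since you've verified that its substitution abolishes binding.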